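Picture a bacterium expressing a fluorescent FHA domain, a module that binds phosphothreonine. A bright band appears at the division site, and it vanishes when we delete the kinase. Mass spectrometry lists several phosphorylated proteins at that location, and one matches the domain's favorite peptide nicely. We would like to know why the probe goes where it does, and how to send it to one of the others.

Most of you would move the favorite motif, especially the +3 residue, onto another protein. But the old target can keep recruiting while the new one gains nothing. Peptide preferences describe a few residues, and in a cell the domain meets entire proteins. It may touch a second surface. Or one protein may offer most of the available phosphothreonine because it is plentiful, exposed or slowly dephosphorylated.

So identify the target by changing each candidate threonine to alanine, watching morphology in your own medium. Try domains with other preferences, and suspect availability if they all follow that target.

Now comes the central step. Model the domain with each complete phosphoprotein. Even a non-recruiter can dock confidently, so inspect interfaces and predicted aligned errors for contacts peculiar to the real target. Mutate the substrate side, the sensor side, then both. You are asking whether each change dims the band and the pair dims it further. Check phosphorylation and sensor levels, and look for aggregates, which can imitate lost binding.

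The evidence here is narrow and includes no affinities. Treat any retargeting design as an experiment that may fail.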